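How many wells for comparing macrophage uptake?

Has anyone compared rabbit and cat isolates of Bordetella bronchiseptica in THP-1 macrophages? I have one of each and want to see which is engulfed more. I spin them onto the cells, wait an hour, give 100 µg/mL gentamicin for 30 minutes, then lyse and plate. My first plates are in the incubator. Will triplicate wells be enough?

Check your killing before adding replicates. B. bronchiseptica can require roughly 1 mg/mL gentamicin over 30 minutes, tenfold your enteric-style dose. Genuine recovery may be merely 0.01%, so your colonies could mostly be bacteria that never entered a cell. Requirements across isolates are poorly known. Try 0.25–2 mg/mL on each full inoculum in medium alone for that half hour, rinse off the drug and plate the lot. Pick the lowest concentration that consistently leaves zero survivors. Stop spinning the infections, too, because macrophages damaged by cytotoxic isolates let gentamicin in.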